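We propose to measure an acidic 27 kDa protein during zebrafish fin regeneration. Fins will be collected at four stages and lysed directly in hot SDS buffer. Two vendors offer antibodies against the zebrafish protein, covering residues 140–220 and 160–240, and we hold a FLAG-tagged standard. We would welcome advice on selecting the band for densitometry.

Degradation during extraction is the usual worry, but immediate hot SDS lysis largely answers it. My concern is that the two probes need much the same thing in order to give a signal, so one failure could deceive both. Similarly, two stains can both miss a repeat protein in mouse sections, possibly because neither can access it there.

Here the common element is residues 160–220, and the error would be a false presence. You might publish another protein's time course.

In mouse material, overlapping antibodies can probably share a strong off-target, and tags can slow a standard disproportionately, so the target may lie faintly below the favoured band. In fish this is a suspicion to check. Please add an N-terminal antibody, an untagged standard, and equally loaded wild-type and verified null fins. Assess every candidate. The right one should match the untagged standard and disappear with all the antibodies.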